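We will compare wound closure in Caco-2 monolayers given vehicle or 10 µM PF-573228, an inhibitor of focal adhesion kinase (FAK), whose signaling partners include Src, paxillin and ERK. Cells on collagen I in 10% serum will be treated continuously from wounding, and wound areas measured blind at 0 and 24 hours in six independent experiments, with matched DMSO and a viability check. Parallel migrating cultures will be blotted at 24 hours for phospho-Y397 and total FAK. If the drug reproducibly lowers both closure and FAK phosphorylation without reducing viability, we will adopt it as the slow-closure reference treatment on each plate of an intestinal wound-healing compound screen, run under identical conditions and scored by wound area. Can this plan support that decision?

PF-573228 is usually used to ask whether a process depends on FAK, and for that purpose 10 µM would be a concern. It is well above the concentration needed to inhibit the purified kinase, other targets may be affected, and lower phospho-Y397 would not prove that FAK inhibition caused the slowing. Your decision, though, only needs a treatment that reliably slows closure. A contribution from other kinases would leave it just as useful, so blotting Src, paxillin or ERK, or adding a second inhibitor, would not change your choice.

Similarly, a wound assay isolates migration only when cell division contributes little, and Caco-2 cells in 10% serum can proliferate over 24 hours. The drug might reduce both. But the screen will score the same combined outcome under the same conditions, so blocking proliferation would make this test less representative of it.

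A wound could also stay open because cells are dying or detaching, which is plausible when adhesion signaling is inhibited. You have made preserved viability a condition of adoption, and substantial sheet lifting would be visible in the images you already collect. Serum binding or loss of drug during incubation could weaken the effect, but you measure both closure and phosphorylation at 24 hours in the actual medium. Those problems would therefore make the drug fail your criteria rather than pass them falsely.

That leaves whether the result will transfer to routine plates. The cells, coating, serum, timing and readout will be identical, matched DMSO accounts for the solvent, and the starting images account for differences in initial wound size. Blind measurement across six independent experiments will show both the size of the slowing and its variation between runs, including whether vehicle wounds close enough to give a useful separation. Those are the properties a reference needs.

The plan can support your decision, so run it as written. If closure and FAK phosphorylation fall reproducibly with viability intact, adopt 10 µM PF-573228 as the screen's slow-closure reference.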